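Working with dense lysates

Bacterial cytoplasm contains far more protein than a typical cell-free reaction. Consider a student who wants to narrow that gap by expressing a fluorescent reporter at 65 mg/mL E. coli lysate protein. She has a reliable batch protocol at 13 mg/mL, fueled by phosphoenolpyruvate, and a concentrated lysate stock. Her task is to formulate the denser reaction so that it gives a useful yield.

Most people would add more lysate to the same premix and adjust magnesium. This can sacrifice most of the yield, because denser lysate requires more nucleoside triphosphates (NTPs). Experience with dilute reactions is misleading, since there high NTP levels inhibit expression.

The student should instead add NTPs separately, defining 1× as 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. She should compare 1×, 2× and 3× at both lysate concentrations, extending toward 6× if output keeps increasing. Only then should she refine magnesium, allowing for lysate carryover and about 3.3 mM of magnesium-binding nucleotide per 1×. Because dense lysate autofluoresces, a superfolder GFP reporter is best quantified as a fluorescent band from unboiled samples on SDS-PAGE, beside purified standards.

Two to three times the usual NTPs often restores much of the lost yield, though seldom much more. The optimum varies with energy source, and the evidence covers few preparations and reporters, so she should confirm on separate days that her optimum rises with lysate concentration.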